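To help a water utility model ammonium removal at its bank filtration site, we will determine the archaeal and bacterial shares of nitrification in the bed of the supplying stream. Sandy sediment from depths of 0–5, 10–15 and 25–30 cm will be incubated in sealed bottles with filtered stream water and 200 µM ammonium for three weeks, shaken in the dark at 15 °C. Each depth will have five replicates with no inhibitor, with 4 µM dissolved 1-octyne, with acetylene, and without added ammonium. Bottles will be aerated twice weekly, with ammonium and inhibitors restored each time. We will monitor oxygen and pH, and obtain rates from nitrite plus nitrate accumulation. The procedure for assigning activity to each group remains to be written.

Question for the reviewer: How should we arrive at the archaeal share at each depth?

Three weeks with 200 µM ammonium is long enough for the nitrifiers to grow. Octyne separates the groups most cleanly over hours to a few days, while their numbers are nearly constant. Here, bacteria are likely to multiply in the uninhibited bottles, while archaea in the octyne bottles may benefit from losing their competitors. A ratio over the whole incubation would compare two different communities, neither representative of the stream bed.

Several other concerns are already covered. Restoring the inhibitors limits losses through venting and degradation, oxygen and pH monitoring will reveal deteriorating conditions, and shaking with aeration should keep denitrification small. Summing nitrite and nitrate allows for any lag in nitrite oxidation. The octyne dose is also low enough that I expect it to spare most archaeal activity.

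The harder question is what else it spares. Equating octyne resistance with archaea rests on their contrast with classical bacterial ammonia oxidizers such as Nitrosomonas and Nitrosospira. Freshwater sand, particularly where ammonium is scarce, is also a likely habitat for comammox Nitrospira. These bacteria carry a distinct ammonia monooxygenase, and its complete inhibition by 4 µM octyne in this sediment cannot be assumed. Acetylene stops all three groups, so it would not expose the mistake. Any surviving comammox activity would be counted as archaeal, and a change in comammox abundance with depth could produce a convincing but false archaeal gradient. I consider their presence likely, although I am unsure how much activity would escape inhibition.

The same doubt extends to the classical bacteria, since nothing in the design shows that even they are fully inhibited. Octyne may partition into organic coatings, and the local strains may tolerate it better than cultured ones. Excluding comammox would therefore not make the remainder archaeal. Sand with no active archaea, in which half the bacterial activity survived, would appear to be half archaeal.

The long incubation can test this. At each depth, count archaeal, classical bacterial and comammox amoA genes at the beginning and end of every treatment. Growth of either bacterial group under octyne, beyond that under acetylene and accompanied by nitrate production, would indicate that it is still nitrifying.

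I would then fit the gene counts and accumulation curves together for each depth, allowing for growth and estimating how much bacterial activity octyne leaves. The archaeal share should come from the fitted uninhibited rates. Wherever the surviving activity cannot be pinned down, report the early octyne-to-control ratio as an upper limit and tell the utility that the true share could be far smaller.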